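Once a drug has abolished the giant spontaneous events at an overactive fly synapse, it seems safe to assume that those remaining are single packets of transmitter. Yet they stay oversized, probably because packets still emerge together, and using them as a yardstick undercounts release. A reassuring control can leave groups masquerading as individuals.

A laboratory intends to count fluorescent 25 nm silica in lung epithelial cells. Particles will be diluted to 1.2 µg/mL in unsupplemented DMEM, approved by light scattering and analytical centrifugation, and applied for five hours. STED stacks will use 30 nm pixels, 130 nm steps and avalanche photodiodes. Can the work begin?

The particle is the packet here, the spot is the event, and the sizing tests supply the false comfort. They describe the suspension, whereas any grouping on the cells would depress the count. Such grouping does occur: in the absence of serum, this silica can form membrane agglomerates a micrometre or more across. They saturate the photodiodes and offer no intensity minima for segmentation. Unlike the synaptic error, this cannot be repaired with a better yardstick, because the signal itself is clipped.

Make the dilution freshly in DMEM containing 10% fetal bovine serum. This prevents the large agglomerates, probably because bound proteins reduce adhesion. Report objects, since a small spot can still hide several particles. Approve the exposure only after a washed, fixed trial coverslip shows distinct spots without surface masses, and decrease the dose if it fails.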